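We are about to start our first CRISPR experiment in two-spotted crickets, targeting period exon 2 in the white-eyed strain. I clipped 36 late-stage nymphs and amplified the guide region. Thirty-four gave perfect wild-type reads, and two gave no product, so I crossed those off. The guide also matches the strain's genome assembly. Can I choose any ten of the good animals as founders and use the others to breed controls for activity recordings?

Please retrieve the two you crossed off, because they may be your most informative animals. This strain can carry a period deletion that takes out exon 2 and behaves like a knockout when homozygous. Heterozygotes read as perfectly wild type, and the assembly says nothing about your individuals.

Retest both blanks for exons 1, 2 and 3 plus an unlinked locus. If only exon 1 and that locus amplify, map the gap and sequence cDNA amplified from exon 1 to exon 16, looking for loss of exons 2–10.

Should both prove homozygous, random mating gives q = √(2/36), about 0.24, and a carrier fraction of 2q(1−q), very roughly a third.

Whatever the retest shows, require two copies in all founders and control parents. Calibrated qPCR of exon 2 against a single-copy autosomal gene should give about 1 for intact animals and 0.5 for carriers. Pair the cleared virgins individually, and examine offspring dosage and rhythms before mixing families.

Nobody has established how widespread the allele is, and the carrier assay needs checking in your hands. Offspring of a deletion homozygote and an intact animal make good one-copy standards.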